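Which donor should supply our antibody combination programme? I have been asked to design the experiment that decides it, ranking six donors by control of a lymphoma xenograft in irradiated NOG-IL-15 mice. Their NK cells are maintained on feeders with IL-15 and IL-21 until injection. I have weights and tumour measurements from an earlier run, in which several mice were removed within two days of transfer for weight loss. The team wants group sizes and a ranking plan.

My ranking will be biased if certain donors' mice keep dropping out, and larger groups cannot fix that. Cells fresh from expansion can cause acute, donor-dependent weight loss. I will therefore wash all six cultures and withhold every cytokine for the final two days, which should preserve engraftment and antibody-dependent killing. The mice will get just 0.9 Gy four days before transfer. Experience elsewhere is mixed, so I will check each donor's daily weight curves against irradiation-only controls, and verify engraftment, before settling group sizes.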